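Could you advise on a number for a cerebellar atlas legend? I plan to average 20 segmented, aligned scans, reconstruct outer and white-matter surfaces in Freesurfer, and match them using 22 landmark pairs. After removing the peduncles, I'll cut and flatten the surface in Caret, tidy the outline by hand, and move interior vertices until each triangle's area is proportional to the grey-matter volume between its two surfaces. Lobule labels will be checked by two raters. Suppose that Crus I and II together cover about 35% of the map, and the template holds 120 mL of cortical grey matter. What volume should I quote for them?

Flattening normally stretches some regions and compresses others, but your last step resizes every triangle according to the grey-matter volume it represents. A region's share of the finished map therefore equals its share of cortical volume. Could tidying the outline by hand bias that share? It changes the map's shape, but the volume adjustment comes afterwards and restores the proportions. Differences in cortical thickness are already included, and the excluded peduncles are white matter.

You can therefore multiply directly: 0.35 × 120 mL gives 42 mL. I would write, "Crus I and II together contain approximately 42 mL of grey matter, about 35% of the template's cerebellar cortex."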